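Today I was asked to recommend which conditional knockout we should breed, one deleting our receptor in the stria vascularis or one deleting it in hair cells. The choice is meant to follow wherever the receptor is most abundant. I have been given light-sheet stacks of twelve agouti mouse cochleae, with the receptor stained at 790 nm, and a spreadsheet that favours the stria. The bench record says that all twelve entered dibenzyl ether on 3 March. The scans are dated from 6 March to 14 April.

Before I commit us to months of breeding, I need to know whether that strial signal is receptor. Some of these ears spent six weeks in dibenzyl ether. Past a week or two, the stria can light up nonspecifically, more strongly than real staining, and 790 nm is the channel most affected. The dye's durability is no reassurance, and moving to 647 nm would not escape the problem.

I'll first plot strial and organ of Corti intensities separately against days in solvent. Only scans from the first week will count towards the recommendation. I can't rescue the later ones by subtracting the spiral ligament, since it doesn't share the stria's added background.

If too few early scans exist, I'll request newly stained cochleae, incubated without rocking, cleared just ahead of a booking and scanned that week. Clearing in ethyl cinnamate would cover a longer queue, provided the receptor is visible through the remaining pigment. The time limit is approximate, so I also want controls lacking primary antibody on the same schedule.

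I'll back the strial knockout only if the stria still leads in fresh samples and clearly exceeds those controls.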